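Gels cast with bacterial walls are meant to reveal wall-cutting enzymes as clear bands. Weak enzymes can go unseen, probably because a tightly linked wall stays in place after limited cutting.  Looser walls can expose them.

Safety screens of T cell receptors have a similar gap. Cells may react to normal tissue by discharging granules while making scarcely any of the cytokine being measured, which probably needs stronger stimulation. Both readouts demand something beyond the activity sought.

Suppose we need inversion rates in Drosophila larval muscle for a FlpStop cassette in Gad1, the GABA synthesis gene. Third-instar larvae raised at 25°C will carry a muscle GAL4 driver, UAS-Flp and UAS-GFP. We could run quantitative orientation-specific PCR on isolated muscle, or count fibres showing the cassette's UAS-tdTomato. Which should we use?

Counting also sets a second hurdle. Inversion corresponds to cutting or recognition, and fluorescence to the band or cytokine. If muscle silences Gad1 and its insert together, we would wrongly blame Flp.

Gad1 alleles stay dark in adult cholinergic Mi1 neurons despite GAL4 and Flp, apparently for this reason. Muscle is only suspect, but PCR avoids relying on expression.

1. Check host-gene expression for every pairing of allele and tissue.
2. Measure inversion by PCR, treating red counts as provisional.
3. Test the muscle driver and Flp on a reporter known to work there.
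4. Cross any dark allele to nSyb-GAL4 with UAS-Flp, and look for labelled neurons before calling it faulty.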